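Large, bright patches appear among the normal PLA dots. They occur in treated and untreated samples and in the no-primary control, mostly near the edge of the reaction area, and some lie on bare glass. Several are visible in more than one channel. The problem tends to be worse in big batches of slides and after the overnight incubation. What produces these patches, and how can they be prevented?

These are almost certainly deposits left where reagent has dried onto the slide. Drying starts at the edge of the droplet and fixes probes and fluorescent oligos to cells and glass alike, with no primary needed. Overnight incubations allow more evaporation, and in big batches the first slides sit drained while you deal with the rest.

To prevent it, I'd change the following:

- Drain and refill one slide at a time, leaving the others in wash buffer. Have the next mix ready first, and stagger large runs in groups of about four.
- Use a sealed, level box lined with wet tissue, with the slides raised above it. Prewarm it for the 37°C steps.
- Use at least 40 µl per square centimetre, and up to twice that overnight. Check in the morning that the liquid still reaches every edge.
- Keep the hydrophobic barrier intact, since a leak lets the area run dry.

Two other things could contribute. Hydrophobic pen residue fluoresces in several channels and collects at the edges, so draw a thin line well clear of the cells and let it dry fully. Precipitates are less likely, as they usually scatter across the whole area. For those, dissolve thawed buffers completely, filter the washes and finish with the 0.01x Buffer B rinse if you're using Duolink.

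To tell them apart, run three no-primary areas: one kept carefully wet, one deliberately allowed to dry at the edge, and one with just pen and buffers. Patches only in the dried area confirm drying, while patches with pen and buffers alone implicate the pen or washes. If they persist in the wet area only when reagents are present, try fresh reagents. If overnight evaporation remains troublesome, switch to gasketed wells or try the primaries for 1 to 2 hours at room temperature.

Your existing slides may still be usable. Count central fields, and apply the same size cutoff and edge exclusion to every condition.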